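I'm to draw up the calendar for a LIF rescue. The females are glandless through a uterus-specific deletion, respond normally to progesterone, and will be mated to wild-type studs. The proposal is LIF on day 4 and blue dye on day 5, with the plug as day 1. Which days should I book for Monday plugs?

Defective embryos are the obvious concern, but each gets a wild-type allele from its father.

What makes me pause is applying normal timing to a mutant, since anything merely slow would be scored as broken. Weakened bacteria-bursting enzymes look inactive in short assays for that reason, although they work given hours. Similarly, a uterus with poor progesterone signaling can miss day 4 LIF and respond on day 5.

But that delay comes from slow priming, and my mice respond normally to progesterone. They should be ready on time, lacking only the glands' LIF, so day 4 is right. For Monday plugs, I'll book LIF and vehicle injections on Thursday, then dye and collection on Friday morning, counting sites per female.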